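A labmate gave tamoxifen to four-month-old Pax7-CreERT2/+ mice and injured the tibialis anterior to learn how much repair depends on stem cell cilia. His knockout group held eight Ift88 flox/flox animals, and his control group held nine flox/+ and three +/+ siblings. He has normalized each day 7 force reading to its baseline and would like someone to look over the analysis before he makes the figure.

Nine of his twelve controls carry both Cre and a floxed allele. Losing that single Ift88 copy can impair stem cell ciliation and muscle repair, dragging the control mean toward the knockouts. The effect is scaled by (1 − ph), with heterozygote share p = 0.75 and h their fraction of the knockout deficit. If they fall halfway, nearly 40% of the effect disappears. He should compare knockouts with Cre-positive +/+ siblings alone, adding more of these. Because h is poorly known, he should plot heterozygotes separately to see where they fall.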